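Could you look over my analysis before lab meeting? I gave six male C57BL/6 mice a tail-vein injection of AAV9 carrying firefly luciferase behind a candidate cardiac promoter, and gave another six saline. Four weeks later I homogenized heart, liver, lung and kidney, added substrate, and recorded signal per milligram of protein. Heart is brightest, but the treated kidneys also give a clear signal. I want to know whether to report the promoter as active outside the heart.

An enzyme assay counts every enzyme in a homogenate that can turn over its substrate, whether the vector or the mouse supplied it. This matters with placental alkaline phosphatase reporters, because mouse kidney can retain high native phosphatase activity despite heating and L-homoarginine. Your reporter is firefly luciferase, and kidney phosphatases do not make light from luciferin. You can therefore analyze kidney like any other organ.

First, confirm that the readings fall within the instrument's linear range. Next, subtract the saline mean from the treated mean for each organ, using your protein-normalized values, and calculate a confidence interval with the mouse as the unit. If kidney is clearly above saline, report renal expression and keep it in the comparison with heart. You do not need a phosphatase stain to justify that conclusion.

Finally, run vector genome qPCR on any silent organ, since a promoter remains untested where no vector arrived. State your conclusion for AAV9 given intravenously at this dose.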